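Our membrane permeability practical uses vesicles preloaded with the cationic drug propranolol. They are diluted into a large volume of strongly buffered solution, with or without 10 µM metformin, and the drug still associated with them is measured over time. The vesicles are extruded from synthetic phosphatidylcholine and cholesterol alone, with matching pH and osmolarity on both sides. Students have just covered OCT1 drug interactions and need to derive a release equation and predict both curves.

These data arise as propranolol diffuses through the bilayer into a nearly drug-free bath. In cells exporting a probe through OCT1, a second substrate can increase retention unexpectedly, possibly by accumulating and blocking the carrier from inside. These vesicles contain only lipid, so there is no carrier to concentrate metformin or to be inhibited by it. Ordinary diffusion is the right model.

Let P be apparent permeability, A membrane area, and V the effective vesicle volume, allowing for rapid partitioning into lipid. Mass balance gives

V × dC/dt = −P × A × (C − C_out).

Large dilution makes C_out approximately zero. Integration then gives C(t)/C₀ = exp(−kt), where k = PA/V.

Students should divide each retained amount by the starting amount, plot its natural logarithm against time, and take k from the negative slope. The half-life is ln(2)/k, and sampling must be fast enough to resolve it. Micromolar metformin should not appreciably change the bilayer, pH or osmotic balance, so the predicted curves coincide.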